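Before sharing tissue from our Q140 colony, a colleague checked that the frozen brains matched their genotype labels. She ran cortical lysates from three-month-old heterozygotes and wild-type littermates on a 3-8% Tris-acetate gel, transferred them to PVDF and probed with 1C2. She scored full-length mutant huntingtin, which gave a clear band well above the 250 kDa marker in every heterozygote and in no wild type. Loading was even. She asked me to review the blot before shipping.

Her reading is sound, and the tissue can be shipped.

These reagents would concern me if she were looking for exon 1-sized mutant huntingtin at endogenous levels. That species can escape 1C2 despite its long glutamine tract, and it can be lost from PVDF. For that job I would use nitrocellulose and mEM48, which shows both the soluble fragment and aggregates. I would also add a repeat-matched exon 1 control, because with about 140 glutamines the band runs around 50 kDa on Tris-glycine gradients but can approach 100 kDa on Tris-acetate. Laboratories do not all find the same thing, so anyone pursuing the fragment should test those choices on their own lysates.

Here, however, she scored the full-length protein. It stays visible on PVDF, 1C2 can detect it, and Tris-acetate suits its size. The band is in the expected region, follows genotype and is absent from equally loaded wild-type lanes. Nothing in her conclusion depends on seeing a small fragment. She should record the labels as confirmed and keep her usual protocol for this check.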